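An estuary scientist would naturally trust a nitrate analyser that reads its standards correctly. Yet a copper antifouling intake can make real samples read low, probably because leached copper destroys a precursor of the measured dye. Standards that bypass the intake never meet it.

Likewise, DNA extracts from sheep nasal swabs can carry something that inhibits PCR, so infected animals test negative until the extract is diluted. In both cases, material arriving with the target weakens the process that reports it.

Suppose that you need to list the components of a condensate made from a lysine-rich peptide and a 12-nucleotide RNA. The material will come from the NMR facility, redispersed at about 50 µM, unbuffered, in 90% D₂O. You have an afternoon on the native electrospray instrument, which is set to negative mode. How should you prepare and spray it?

This sample brings a liquid chosen for another technique. Anything inherited from an earlier step can hinder detection, and a calibration in clean solvent will give no warning.

Here the counterpart of the copper and the swab inhibitor is D₂O, and the vulnerable process is electrospray. In negative mode, D₂O can erase peptide signals while sparing RNA, probably because extra sodium adducts divide the signal among many peaks. Your list could therefore contain only RNA. Unlike the swab inhibitor, this interferent is the solvent, so diluting in more of it won't help. Desalting is also insufficient.

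1. Prepare a matched sample in H₂O, keeping concentration and emitter size constant.
2. Record both polarities from each emitter without retuning, in replicate.
3. Divide each component's signal-to-noise in H₂O by that in D₂O. A much larger negative-mode loss, with more sodium adducts, indicates suppression.
4. Seek partial recovery with 1 µm emitters, ammonium acetate or about 100 V of in-source activation, which may break complexes.
5. Compile the list from both solvents and polarities.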